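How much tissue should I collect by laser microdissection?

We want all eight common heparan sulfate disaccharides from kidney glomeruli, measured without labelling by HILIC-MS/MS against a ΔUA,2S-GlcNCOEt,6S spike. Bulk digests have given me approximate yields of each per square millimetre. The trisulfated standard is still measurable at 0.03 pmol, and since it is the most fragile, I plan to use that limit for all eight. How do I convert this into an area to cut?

That limit could leave you short of tissue. Your spike can add background to its near twin, ΔUA,2S-GlcNAc,6S, which may then need roughly ten times more material. Evidence for that factor is thin, so measure your own.

Run replicate spike-only blanks and low calibrants. For each disaccharide, fit the analyte-to-standard area ratio against amount. Estimate its quantification limit as 10s/slope, where s is that ratio's standard deviation in the blanks, and confirm with low standards. Then calculate area = limit/(yield per square millimetre × fraction injected). Cut comfortably more than the largest answer.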